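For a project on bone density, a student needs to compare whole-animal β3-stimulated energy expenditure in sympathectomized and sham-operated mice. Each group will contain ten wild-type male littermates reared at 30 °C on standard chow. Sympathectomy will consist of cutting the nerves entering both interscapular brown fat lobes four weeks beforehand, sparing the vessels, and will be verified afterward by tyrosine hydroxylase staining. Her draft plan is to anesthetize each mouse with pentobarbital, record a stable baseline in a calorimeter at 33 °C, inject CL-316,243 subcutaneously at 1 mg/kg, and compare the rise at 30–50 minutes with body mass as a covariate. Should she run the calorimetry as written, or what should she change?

Your student's assay was designed to measure how much heat production a mouse can mount when its adipocyte β3 receptors are driven directly. It depends on a quiet baseline, a drug that reaches the tissue, and an anesthetic that leaves the tissue responsive. Her plan supplies each of these. Pentobarbital removes movement and handling stress without the marked suppression of brown fat associated with volatile anesthetics, 33 °C limits cooling, and the spared vessels preserve drug delivery.

CL-316,243 does bypass the cut nerves. That would matter if she wanted to measure neurally driven thermogenesis, but her stated outcome is β3-stimulated expenditure, for which a direct agonist is appropriate. Denervation could alter receptor sensitivity, yet 1 mg/kg should be near maximal, making a shift in sensitivity much less important than the tissue's capacity. The 30–50 minute window should also capture the developed response to a subcutaneous dose.

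Rearing at 30 °C means that the sham mice will have little sympathetic drive to their brown fat, and other depots will respond in both groups. The difference may therefore be small. That would still be a valid answer about these animals, because she is asking about the whole mouse, including any compensation elsewhere. Cooling them to enlarge the difference would change the physiology behind the bone project.

The remaining choices are sound as well. Four weeks allows the severed fibers to degenerate and the wounds to heal, while tyrosine hydroxylase staining will expose incomplete denervation or substantial regrowth. Sham littermates control for surgery and background, each mouse supplies its own baseline, and using mass as a covariate avoids the distortions of dividing by weight. Ten per group is reasonable for detecting a substantial effect.

She should run the calorimetry as written. I am confident that it is a suitable comparison of whole-animal β3-stimulated energy expenditure between these groups.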